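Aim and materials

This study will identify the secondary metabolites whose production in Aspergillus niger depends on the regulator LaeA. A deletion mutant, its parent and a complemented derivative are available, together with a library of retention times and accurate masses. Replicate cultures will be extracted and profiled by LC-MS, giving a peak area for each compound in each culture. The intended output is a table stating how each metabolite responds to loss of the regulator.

The primary comparison will use Czapek yeast autolysate (CYA) agar, harvested after seven dark days at 25 °C. Yeast extract sucrose (YES) agar yields slightly more compounds, but it bypasses the LaeA requirement for asperrubrol, atromentin and JBIR86. Used alone, it would understate dependence. It will therefore be secondary and will be dropped first if capacity is limited.

Mutant and parent areas will be compared within each medium, without pooling, under these rules.

1. A compound reduced in the mutant and restored by complementation will be scored as dependent on that medium. Persistence on YES will not overturn a loss on CYA.
2. Increased or new peaks will be scored as gains and confirmed likewise.
3. Unchanged peaks will indicate dispensability under that condition only.
4. Compounds absent from both strains will be scored as untested.

Culture pH will be recorded, and hits will be retested at controlled pH if acidification differs. Because support for the medium choice comes from one lineage, the YES cultures will serve to check it in ours.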